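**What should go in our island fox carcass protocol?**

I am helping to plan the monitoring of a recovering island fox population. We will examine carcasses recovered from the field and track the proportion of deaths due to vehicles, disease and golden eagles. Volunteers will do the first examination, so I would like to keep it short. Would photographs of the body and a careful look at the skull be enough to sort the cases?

**Best answer:** I would add two steps. Skull punctures are the reported eagle sign in several prey species, but some captive Arctic foxes killed by golden eagles have none. Their punctures lie across the back of the neck and shoulders. Some also have feathers inside the mouth, even when the body is nearly gone. Whether island foxes follow that pattern is an open question, so treat it as a reason to check.

Have volunteers photograph the scene and any tracks, and bring in all remains quickly. At the bench, inspect the skull and note whether the jaws are closed. Then open the mouth, bagging feathers separately for identification, and skin the back of the neck and shoulders to look for punctures and nearby trauma.

Do not let a feather decide the case, because it could belong to a bird that came to feed afterwards. Do not dismiss eagles when you find no feathers, either. Put skull, mouth, neck and shoulders on the form as separate boxes, and assign causes from wounds, tracks and any camera evidence.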